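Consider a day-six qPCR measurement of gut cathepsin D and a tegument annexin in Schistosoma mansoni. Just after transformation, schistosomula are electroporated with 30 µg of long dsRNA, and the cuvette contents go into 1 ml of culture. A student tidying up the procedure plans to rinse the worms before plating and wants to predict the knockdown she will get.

Measured knockdown reflects entry during the pulse plus uptake afterwards, probably by ingestion. Without rinsing, later exposure is 30 µg ÷ 1 ml = 30 µg/ml. Rinsing makes it nearly zero, isolating the pulse, which gives around 0–15% for gut targets and 50% for tegument targets. Exposure alone gives upwards of 75% for either, and pulsing adds little.

It follows that she should retain 30 µg/ml for six days and drop the pulse. Because reports from different laboratories conflict, she should measure each route separately against matched irrelevant dsRNA.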